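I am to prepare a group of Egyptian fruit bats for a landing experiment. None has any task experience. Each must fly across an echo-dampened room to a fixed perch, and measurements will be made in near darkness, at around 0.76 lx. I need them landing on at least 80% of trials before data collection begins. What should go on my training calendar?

My instinct is to use the test lighting throughout, since these are nocturnal echolocators and I would avoid a change of context. But naive bats started that dim don't reach 80%, even given around 100 trials. Those taught in the light do, and they soon get it back in dim light. The starting illumination is my main decision.

First, I'll fix the perch and mark its position. Trained bats rely on where they remember it being, and often keep directing their sonar there after it moves. In dim light, a 15 cm error after cleaning would leave me with landings on only about half of trials.

Second, I'll set the room to 28 lx and train each bat until it lands on at least 80% of trials two days running.

Third, I'll give each bat roughly 90 more lit trials. I'm tempted to cut these, but I can't assume a bat will transfer the moment it passes.

Fourth, I'll lower the light to 0.76 lx, leave the perch alone, and retrain to the same standard. I should expect about four landings in five, with more repeated approaches than before.

Perhaps seeing the room lets them memorize its layout. They might simply benefit from easier or longer practice. My calendar is the same either way.

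If my room turns out to be unusual or progress stalls, I'll start a few naive bats at each level, follow them for up to about 100 trials each, and move the lit passers into dim light. Failure in both groups from the outset sends me to the perch and reward. Equal success lets me drop the lit stage, while success only among light starters means everyone gets it. For a bat that stalls after switching, I'll try extra lit practice or gradual dimming, though both are unproven.

I'm booking the first sessions at 28 lx.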